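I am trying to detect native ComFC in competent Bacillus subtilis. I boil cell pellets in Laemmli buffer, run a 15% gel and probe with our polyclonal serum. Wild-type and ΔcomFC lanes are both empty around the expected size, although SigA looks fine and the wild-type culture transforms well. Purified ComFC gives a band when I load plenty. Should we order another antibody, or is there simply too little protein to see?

Most people would try more serum, a longer exposure or a new antibody. Those will not help if the signal was lost when you boiled the pellets, so test unheated extract first.

Skipping the boil is usually reserved for proteins with several transmembrane helices, but even a small, globular, membrane-associated protein like ComFC can become undetectable after heating. SigA may simply tolerate heat, and a heavy load of pure protein can remain visible despite substantial loss. The evidence is narrow and aggregation is only a plausible explanation, so let your own samples decide.

1. Harvest competent wild-type cells and a matched ΔcomFC culture. Sonicate them on ice with protease inhibitors, because heat will no longer open the cells or disable proteases.
2. Mix each lysate with reducing Laemmli buffer, then divide it between tubes.
3. Keep one tube on the bench for 10–15 minutes and put another at 95 °C for 5 minutes. You can add a third at 37 °C for 10 minutes. These are conventional starting conditions.
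4. Load equal amounts straight away on a single gel, including purified ComFC given each treatment. Probe with your current serum.
5. Identify ComFC by its absence from the mutant. Position alone can mislead, since unheated proteins may run anomalously.
6. Continue with the treatment that gives the strongest specific band. A band found only in unheated extract means your boiled blots were false negatives. If heating makes no difference, you can keep boiling.

Should every extract lane stay empty, blot an unboiled membrane fraction and add known amounts of purified ComFC to unboiled extract to establish sensitivity. Describe the outcome as "not detected," which leaves expression open. An overexpressed, tagged copy may be easier to see, but it cannot establish native expression.

If you have room for just one condition, leave it unheated.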